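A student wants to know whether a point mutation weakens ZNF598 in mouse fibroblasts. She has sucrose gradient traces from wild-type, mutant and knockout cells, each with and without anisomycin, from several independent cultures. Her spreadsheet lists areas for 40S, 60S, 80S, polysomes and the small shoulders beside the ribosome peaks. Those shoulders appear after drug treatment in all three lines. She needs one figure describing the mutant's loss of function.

The telling detail is that the knockout also develops shoulders.

**1. Can these shoulders measure ZNF598 activity?**

They cannot do so reliably. They are halfmers, mRNAs carrying an extra 40S subunit, and here they form without ZNF598. If unchanged halfmers supplied half a score, a completely inactive mutant would appear only half impaired. Scaling them to the knockout merely divides by a tiny, noisy difference.

**2. Which peaks should she use?**

She should use polysomes, 60S and 80S. Under anisomycin, losing ZNF598 should leave polysomes higher and both 60S and 80S lower than in wild type. The 80S peak counts even though simple splitting predicts only subunits. This pattern comes from one human line, so her mouse controls must confirm it.

**3. How does she calculate the loss?**

She divides each area by total ribosomal absorbance and subtracts the matched unstressed fraction to obtain Δ. Percentage loss is 100 × (Δwild type − Δmutant)/(Δwild type − Δknockout). She averages the measurements that clearly separate her controls, checks their agreement and takes uncertainty from independent cultures.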